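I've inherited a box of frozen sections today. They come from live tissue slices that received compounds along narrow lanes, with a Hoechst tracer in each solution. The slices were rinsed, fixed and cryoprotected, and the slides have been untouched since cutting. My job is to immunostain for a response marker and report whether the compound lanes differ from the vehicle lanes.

My first instinct is to put the slides in PBS, but that could erase my only record of the lanes. Even after fixation, Hoechst can spread to all nuclei once a section is wet, presumably as residual dye reaches permeable cells. Skipping the counterstain wouldn't help, because the dye is already in the tissue.

So I need the map first. I'll let the slides warm in a sealed container with desiccant, air-dry them in darkness and photograph each whole section bare, without liquid or coverslip. Nothing gets wet until I can see the outline, the labeled delivery surface and bands at the device's spacing.

Then I can stain those same sections and match the two images by edges and holes, keeping the response channel hidden. Lane centers will come from the dry picture. I'll compare compound with vehicle using marker-positive area over tissue area, in equally sized strips much wider than my alignment error.

The evidence for this spreading is only qualitative, so I'll start by photographing one spare before and after wetting.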